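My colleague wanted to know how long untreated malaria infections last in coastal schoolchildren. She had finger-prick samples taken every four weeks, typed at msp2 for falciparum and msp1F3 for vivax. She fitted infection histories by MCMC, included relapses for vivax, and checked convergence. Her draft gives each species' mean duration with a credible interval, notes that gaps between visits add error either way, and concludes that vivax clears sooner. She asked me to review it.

The vivax error is not equally likely in each direction. A relapse can carry the same msp1F3 allele as its predecessor, so the model can cut one long infection into short episodes, and it tends to do so. This shortens both duration and time to relapse. Good convergence and a tight interval offer no protection.

Before submitting, simulate the four-weekly schedule over a grid of durations, Weibull shapes, detectabilities and relapse rates, reaching several times the fitted duration. Refit with the original priors and plot estimates against the truth. Every true value that produces a result like the draft's remains a candidate. This check matters because the bias has been shown for only one model family. Run it separately for falciparum, which is usually recovered but comes out short with poor detection or a small shape parameter.

Unless long durations are recovered, write: "Our vivax estimate is probably a lower bound on mean detectable duration. The true mean may be much longer, and relapse frequency is probably overstated." Remove the claim that vivax clears sooner.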